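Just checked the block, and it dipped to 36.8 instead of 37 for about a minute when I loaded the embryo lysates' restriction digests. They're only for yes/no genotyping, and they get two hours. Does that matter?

No, that doesn't matter at all. Restriction enzymes work well over a range of a few degrees, and a 0.2 degree dip for one minute has no measurable effect on a two-hour digest. It's just the block responding to cooler tubes going in, and it's within the normal accuracy of most blocks anyway.

Leave them for the planned two hours, then run the gel and score as usual. There's no need to add time or enzyme.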